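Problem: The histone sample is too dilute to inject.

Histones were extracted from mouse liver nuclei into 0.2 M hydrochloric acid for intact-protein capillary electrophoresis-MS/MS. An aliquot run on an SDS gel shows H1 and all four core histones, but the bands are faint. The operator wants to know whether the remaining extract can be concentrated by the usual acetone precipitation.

Yes, use acetone. Missing H1 and +98 Da satellites are a concern when histones are precipitated from basic, SDS-containing gel eluates, where base probably turns acetone into protein-reactive products. Those samples call for trichloroacetic acid. This extract is in hydrochloric acid, and only the test aliquot went through a gel, so that concern does not apply. Add about eight volumes of cold acetone, leave overnight at −20 °C, and centrifuge. Wash the pellet with acetone, let it dry, and dissolve it in a smaller volume.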